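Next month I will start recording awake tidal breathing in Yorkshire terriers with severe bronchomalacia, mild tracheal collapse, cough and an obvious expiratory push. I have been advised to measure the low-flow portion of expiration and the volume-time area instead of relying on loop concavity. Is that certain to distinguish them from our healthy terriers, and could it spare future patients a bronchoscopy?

You can expect clear separation between those groups, though it will not replace bronchoscopy. Dogs like yours exhale abruptly and then linger at low flow for about three quarters of expiration. Their loops are neither scooped nor flattened, because that lingering phase contributes hardly any volume. Both indices pick up the difference, and concavity does not.

Settle each terrier in a snug mask, then record 5–10 repeatable breaths at 200 Hz with a calibrated, size-matched pneumotachograph. Time the interval from flow dropping under 25% of peak to the end of expiration, and divide by the whole expiratory time. Then plot volume falling from tidal volume to zero against time, and express the area beneath it as a percentage of tidal volume times expiratory time.

Individual classification is less certain, since the cutoffs are unvalidated and other diseases with active expiration might give the same trace. Use both indices for your comparison, start by flagging fractions above 0.14 or areas of 31% or less, and continue to diagnose future patients by bronchoscopy.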